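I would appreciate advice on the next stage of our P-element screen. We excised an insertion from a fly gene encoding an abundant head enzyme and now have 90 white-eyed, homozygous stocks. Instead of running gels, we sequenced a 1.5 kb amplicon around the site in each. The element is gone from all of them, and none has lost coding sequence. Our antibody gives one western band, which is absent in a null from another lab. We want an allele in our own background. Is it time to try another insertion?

First blot head extracts from all 90 stocks, with parental and null lanes and a loading control. Amplicon sequencing cannot see a lesion beyond its primers, so an apparently clean excision may still have lost the enzyme. Such alleles are sparsely documented, and the blots will show whether you have any.

Repeat the low samples, then cross those stocks to the existing null. Where complementation fails, sequence the full gene, every intron included, alongside the parental chromosome. Until a stock has been blotted, neither throw it out nor treat it as a wild-type control.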